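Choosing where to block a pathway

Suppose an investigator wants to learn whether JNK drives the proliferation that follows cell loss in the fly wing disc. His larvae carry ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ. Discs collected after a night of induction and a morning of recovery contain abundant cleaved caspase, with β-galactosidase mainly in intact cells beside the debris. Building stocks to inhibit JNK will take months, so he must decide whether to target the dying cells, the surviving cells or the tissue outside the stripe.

He should remap the reporter after a shorter ablation before building anything. The puc-lacZ signal emerges hours after caspases become active and is depleted in advanced apoptosis, probably by the death process itself. Overnight induction thus leaves survivors bright and dying cells dim, even if both activated JNK. Immediate dissection after a brief induction is no remedy, since the reporter has barely begun to rise. The aim is to sample between these stages, even at the cost of less killing.

First, he adds UAS-GFP to mark the driver domain, as GFP persists through recovery. He raises larvae at 18 °C, moves them to 30 °C for 6 h, and returns them to 18 °C for 6 h, dissecting 12 h after the first shift.

Second, he stains these discs alongside discs fixed at the end of the pulse and identically shifted discs lacking hid. He should expect the recovered, ablated discs to show increased reporter in both dying and surviving cells.

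Third, he adjusts the timing. Active caspase with baseline reporter calls for longer recovery. Extensive death with only survivors labeled calls for a shorter pulse. If his new stocks use another driver or reporter, or he changes tissue, he should sample recovery at 0, 6, 12 and 24 h.

Finally, he scores GFP and caspase separately. Some cells survive hid expression, so a labeled survivor within the GFP domain may be responding to its own Hid. It does not establish a signal from dying neighbors or justify targeting tissue outside the stripe.

These timings are qualitative starting points, and the contributions of pulse length and cooling have not been separated from total elapsed time. They may not suit direct readouts such as phospho-JNK. The signal loss is also not expected when p35 keeps the cells alive.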